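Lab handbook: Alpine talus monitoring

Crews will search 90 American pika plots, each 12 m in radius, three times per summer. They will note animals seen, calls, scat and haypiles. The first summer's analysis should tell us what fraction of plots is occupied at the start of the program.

1. Enter 0 or 1 for each sign, plot and visit, omitting old sign. Binary records remove the poor fit that scat and haypile counts cause.

2. Grade every observation, because one sign type can supply both strong and weak evidence. We assume sightings, fresh mucus-bound scat and fresh scat with a fresh haypile are unambiguous. Calls, fresh haypiles and other fresh scat are ambiguous.

3. Give each sign its own rates, since fresh scat turns up on average more than twice as often as calls or fresh haypiles. Use y_s ~ Bernoulli(z·p_s + (1−z)·f_s), with z for seasonal occupancy, p_s for true detection and f_s for false detection.

4. Hold f_s at zero for unambiguous records so that the other rates can be estimated.

5. Fit again with every f_s at zero. Also vary priors and tighten grading to expose their influence.

6. Expect the false positive model to put initial occupancy about a quarter below a standard pooled analysis. Since neither is known to be more accurate, report the estimates both with and without false positives.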